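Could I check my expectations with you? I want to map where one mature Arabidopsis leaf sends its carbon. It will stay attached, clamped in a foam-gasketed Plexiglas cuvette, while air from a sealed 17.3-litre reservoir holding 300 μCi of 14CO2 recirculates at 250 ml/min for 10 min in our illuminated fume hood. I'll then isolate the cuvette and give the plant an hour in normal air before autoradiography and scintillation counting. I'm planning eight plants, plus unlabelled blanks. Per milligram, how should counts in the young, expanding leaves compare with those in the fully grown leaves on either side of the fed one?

I start with supply. The reservoir holds roughly 300 μmol of CO2, giving about 1 μCi per μmol. A 2 cm² leaf fixing 2–5 μmol/m²/s would take up roughly 0.2–0.6 μmol in ten minutes, against about 40 μmol passing through. Nothing runs out, and I get around a million dpm. Phloem transport covers a rosette within minutes, so an hour should allow appreciable export.

Could gas leaking through the foam label the neighbours directly? Even a 1% leak is only 2.5 ml/min, entering a hood that moves cubic metres per minute. With a conservative thousandfold local dilution, a neighbour would fix roughly 0.1% as much as the fed leaf. Export of perhaps 10% or more, concentrated in small sinks, should comfortably exceed that. An unfed plant alongside would reveal any stray uptake.

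I therefore expect much higher counts per milligram in the young, expanding leaves, plausibly tenfold or more, because they import sugar. The fully grown neighbours are exporters and should stay near background despite their proximity. Labelling will vary among young leaves, favouring those with the most direct vascular connections to the fed leaf.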